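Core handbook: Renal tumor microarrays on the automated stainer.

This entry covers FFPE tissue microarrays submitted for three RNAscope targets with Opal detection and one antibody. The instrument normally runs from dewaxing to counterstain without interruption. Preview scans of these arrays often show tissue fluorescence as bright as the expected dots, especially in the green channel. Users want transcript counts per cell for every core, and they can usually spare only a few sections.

The detail that matters is that the instrument builds unlabeled amplification trees before it dispenses any HRP reagent or dye. That leaves a window after AMP3 for an alkaline peroxide photobleach. Bleaching before loading would keep the run unbroken, but treatment ahead of hybridization impairs staining, presumably through RNA degradation, and can make cores falsely negative.

1. Arrange for the program to stop between AMP3 and the first HRP reagent. This placement matters most, since assembled trees tolerate the bleach adequately, whereas deposited dyes might be destroyed.
2. Run the standard retrieval, protease and kit peroxide block in their programmed order. The block quenches endogenous peroxidase and is still required.
3. Run hybridization and AMP1 through AMP3 with normal washes, so that the trees are complete.
4. Unload the slides and rinse briefly in PBS to clear instrument buffer.
5. Prepare fresh bleach containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Submerge the slides flat in a clear dish, so that light reaches every core, and leave them on a white lightbox for 30 minutes.
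6. Rinse generously with sterile deionized water followed by wash buffer. Residual bleach could weaken the enzyme that comes next.
7. Reload and complete HRP reagent, fluorophore and HRP blocker for one channel at a time, which keeps the signals separate.
8. Finish with the antibody, counterstain and mounting, so that none of these meets the bleach.

This placement rests on limited, qualitative experience, and some signal loss remains possible. Qualify the program on spare tissue before loading an array. Stain adjacent sections for POLR2A and dapB, each with and without bleach, and scan with one set of exposures. Accept it if background decreases, POLR2A spots per cell are maintained and dapB is essentially blank. If counts decrease, reduce the time without moving the step. Tissue that already gives clear spots should run uninterrupted and unbleached.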